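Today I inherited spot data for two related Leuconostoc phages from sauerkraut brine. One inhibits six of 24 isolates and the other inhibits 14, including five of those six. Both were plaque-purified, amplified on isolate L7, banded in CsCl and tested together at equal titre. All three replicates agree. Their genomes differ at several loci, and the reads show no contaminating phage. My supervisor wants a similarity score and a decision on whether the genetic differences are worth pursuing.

Could this gap have come from how the lysates were made? That is a real concern when phages are raised on different strains. The producer alone can make a stock several times broader, perhaps by modifying its DNA, and banding would not remove such an effect.

Here, though, both came out of L7. There is no difference in producer to explain the result. Dose and assay conditions also match, and purification makes a soluble inhibitor unlikely. I can make the ordinary comparison and treat phage genotype as the reasonable explanation.

Dice similarity is 2c/(a+b), with c the shared positives and a and b the two totals. That gives 2 × 5/(6 + 14) = 0.50. I will report it as the overlap in inhibition between these L7-grown stocks and recommend pursuing the sequence differences, with no need to remake the lysates.

Next I will annotate the variable loci and plate dilutions on the ten isolates where the phages disagree, to see which zones reflect productive infection. Two genomes will give me candidates, though they cannot identify the responsible locus alone.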